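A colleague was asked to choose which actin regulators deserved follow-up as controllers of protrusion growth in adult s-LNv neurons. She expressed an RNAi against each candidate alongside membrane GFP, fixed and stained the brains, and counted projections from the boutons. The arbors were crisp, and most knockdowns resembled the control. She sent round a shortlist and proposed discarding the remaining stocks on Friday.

Review: Keep the stocks. Living s-LNv boutons carry many slender filopodia that fixation removes while sparing the arbor's outline, so a real knockdown effect could look like nothing. Rebuild the shortlist from unfixed brains. Dissect each in saline and image its native GFP straight away, aiming for about 15 minutes in all. Alternate knockdowns with controls within one circadian window, and score filopodia per bouton blind, with brains as replicates. Hold temperature and membrane reporter dosage constant, as either may alter remodelling. Restaining the old slides cannot recover what was lost.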